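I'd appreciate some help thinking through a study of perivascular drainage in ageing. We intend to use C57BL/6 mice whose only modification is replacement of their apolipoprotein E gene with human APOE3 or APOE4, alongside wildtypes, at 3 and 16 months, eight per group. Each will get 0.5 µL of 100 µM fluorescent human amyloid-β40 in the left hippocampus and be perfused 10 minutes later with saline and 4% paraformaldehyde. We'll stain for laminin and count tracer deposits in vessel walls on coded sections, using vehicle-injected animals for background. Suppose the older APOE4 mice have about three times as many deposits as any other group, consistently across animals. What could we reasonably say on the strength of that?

Soluble amyloid-β injected into the hippocampus reaches vascular basement membranes within minutes, so deposits at 10 minutes show where it is held up along that route. It can also attach to existing amyloid, which raises the question of whether you would simply be labelling old deposits. That would require substantial vascular amyloid before injection. Your mice make only mouse amyloid-β at normal levels, which aggregates poorly, and APOE replacement alone is not expected to produce appreciable plaques or amyloid angiopathy by 16 months. That explanation is therefore very unlikely to account for a consistent threefold excess.

You could reasonably say that APOE4 combined with ageing increases retention of amyloid-β40 in hippocampal vessel walls, consistent with impaired perivascular drainage. The young APOE4 mice show that the effect emerges with age, while the old APOE3 mice show that neither ageing nor human apoE alone explains it. Report the effect size and age-by-genotype interaction, with each mouse as one observation. The result would suggest a route by which APOE4 could promote cerebral amyloid angiopathy.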